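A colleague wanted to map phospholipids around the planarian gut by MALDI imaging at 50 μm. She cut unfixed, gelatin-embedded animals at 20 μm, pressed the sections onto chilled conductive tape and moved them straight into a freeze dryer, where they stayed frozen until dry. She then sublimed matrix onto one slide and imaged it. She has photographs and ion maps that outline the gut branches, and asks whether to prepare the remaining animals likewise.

Keep the preparation as it is and run the remaining animals.

The thing to consider with such soft, unfixed tissue is whether liquid ever evaporates from it. When a section is rinsed, as it often is for peptide imaging, and then dried under nitrogen or in a desiccator, it can crack. The likely reason is capillary pressure from liquid retreating through its pores. That is when it pays to go directly from isopropanol into supercritical CO₂ drying.

Her sections went from the cryostat to the freeze dryer without a rinse or a thaw. Their ice left as vapor, so there was no retreating liquid to pull on the tissue. A critical point dryer would have no capillary stress to prevent, and its solvents could extract the lipids she wants to see.

She should continue to keep the sections frozen during transfer, let the dried slides reach room temperature before exposing them to humid air, and apply the same matrix coating. The usual overlay of ion maps on photographs is a sufficient check.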